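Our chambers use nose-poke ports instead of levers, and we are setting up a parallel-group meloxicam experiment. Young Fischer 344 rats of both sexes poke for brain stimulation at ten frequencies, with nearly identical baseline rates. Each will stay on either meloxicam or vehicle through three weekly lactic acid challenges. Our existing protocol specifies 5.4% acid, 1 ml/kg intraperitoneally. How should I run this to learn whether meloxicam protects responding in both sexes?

Set the acid strength for each sex before assigning groups. Despite those matching baselines, females may need just a third as much. Keep them off 5.4%, which can almost stop responding and leave it below baseline two weeks later, spoiling your remaining challenges. That warning rests on few animals, and results elsewhere vary, so check sensitivity in your own chambers. Work upward from weak acid until both sexes lose a similar part of their maximal poking rate, probably near 1.8% in females and 5.4% in males. Challenge again only once each rat's original baseline returns.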